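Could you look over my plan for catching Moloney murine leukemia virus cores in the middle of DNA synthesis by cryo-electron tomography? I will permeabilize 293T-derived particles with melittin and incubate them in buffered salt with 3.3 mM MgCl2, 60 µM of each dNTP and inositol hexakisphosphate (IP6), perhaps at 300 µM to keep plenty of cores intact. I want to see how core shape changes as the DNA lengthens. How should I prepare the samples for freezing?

Add 6.7 mM pH-matched ATP and bring IP6 down to 40–80 µM, or you risk imaging well-preserved cores that have made little DNA. Although ribonucleotides are not DNA precursors, this reaction needs them at millimolar levels to make long products efficiently. Extra IP6 cannot replace them, and once they are present, IP6 above 160 µM saves more cores while strongly inhibiting synthesis. Core counts are therefore a poor guide to a good sample. Run qPCR on aliquots of the corrected reaction, and freeze your grids while long DNA is accumulating.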